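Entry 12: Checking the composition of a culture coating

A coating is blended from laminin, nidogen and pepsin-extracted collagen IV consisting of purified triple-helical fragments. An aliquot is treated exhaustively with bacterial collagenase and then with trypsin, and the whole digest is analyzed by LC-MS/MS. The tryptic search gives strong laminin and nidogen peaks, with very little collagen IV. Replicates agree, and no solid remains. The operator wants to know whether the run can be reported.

After collagenase treatment, a tryptic search sees mainly the parts of a collagen that the enzyme spares. In native collagen IV, these include the NC1 domains. They probably explain why whole digests of retinal basement membranes give prominent collagen IV, and why a weak signal from that material deserves investigation.

This coating contains only triple-helical fragments, so there are no NC1 domains to supply those peptides. The ordinary reading is correct: collagenase has cut the collagen into pieces that the search largely misses. No repair to the digestion is needed.

**Action.** Accept the run if the routine instrument checks pass. Exclude contaminants, calculate each share as 100 × protein area / total matrix protein area, and report chains and family totals. Add a note that this preparation does not measure the coating's collagen content. Do not apply a tissue-based collagen share or judge the run by an α1:α2 ratio drawn from trace peaks. If the amount of collagen matters, measure hydroxyproline in a separate aliquot.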